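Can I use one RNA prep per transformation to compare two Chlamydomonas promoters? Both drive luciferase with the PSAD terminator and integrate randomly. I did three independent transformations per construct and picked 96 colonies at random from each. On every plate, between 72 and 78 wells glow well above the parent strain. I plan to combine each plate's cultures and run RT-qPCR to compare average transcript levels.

Yes, go ahead. Pooling can hide mRNA differences when expressers are so scarce that background dominates, but over about three quarters of your clones express with both promoters, so you need not select the brightest.

Combine equal cell numbers and treat each transformation as one replicate. Subtract reference Cq from transgene Cq, subtract the control promoter's corresponding value, and report 2^(−ΔΔCq) with the fractions expressing. Pools behave differently between labs and the evidence is sparse, so confirm that your signal stands clear of parental and no-reverse-transcriptase controls.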